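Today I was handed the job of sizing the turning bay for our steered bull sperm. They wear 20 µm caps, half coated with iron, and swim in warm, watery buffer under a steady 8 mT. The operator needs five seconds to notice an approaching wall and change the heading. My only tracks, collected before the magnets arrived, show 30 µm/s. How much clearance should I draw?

Five seconds at the recorded speed gives 150 µm, but I should allow at least 30 × 1.6 × 5 = 240 µm, plus a turning margin. A static steering field can carry capped sperm farther on each beat at the same frequency, probably because holding the head steadier changes the tail's waveform. The multiplier is only a lightly tested starting point. Before fixing the drawing, I will follow individual swimmers with the field off and on, rule out drift of empty caps, and use the measured guided speed.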